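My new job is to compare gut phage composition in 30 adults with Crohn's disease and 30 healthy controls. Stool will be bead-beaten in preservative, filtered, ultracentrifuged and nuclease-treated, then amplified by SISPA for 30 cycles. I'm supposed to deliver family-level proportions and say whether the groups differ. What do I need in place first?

These proportions will come from enrichment followed by copying, and either could reshape them. SISPA, like multiple displacement amplification, can leave Microviridae at roughly nine-tenths of reads, so getting the same answer from both wouldn't validate it. With so few donors compared and labs disagreeing, I need our own check.

I'll save unamplified extract from several patients and controls, then measure a resident Microviridae-to-dsDNA phage ratio by qPCR before and after SISPA, using several short targets per genome. If it's stable, I'll examine enrichment and donors. If it increases, I'll compare the groups using unamplified material.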